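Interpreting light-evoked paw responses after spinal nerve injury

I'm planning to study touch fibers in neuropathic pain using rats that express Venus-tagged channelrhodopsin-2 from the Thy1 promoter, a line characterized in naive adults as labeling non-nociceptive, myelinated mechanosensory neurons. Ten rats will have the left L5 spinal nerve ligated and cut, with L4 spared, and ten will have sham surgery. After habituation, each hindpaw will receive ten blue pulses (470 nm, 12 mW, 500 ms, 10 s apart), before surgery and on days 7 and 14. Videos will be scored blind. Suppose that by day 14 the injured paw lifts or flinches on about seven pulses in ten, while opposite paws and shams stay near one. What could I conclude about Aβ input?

My first question is whether the light would still be driving the same fibers after surgery, since the line was characterized in naive animals. Injury changes gene expression in sensory neurons, so could channelrhodopsin appear in nociceptors? The most drastic changes occur in the cut L5 neurons, but these are disconnected from the paw. The responses must come mainly through spared L4 neurons, where the changes are milder. To explain seven responses in ten, enough of those nociceptors would have to switch on a previously silent transgene and deliver enough channel to their skin terminals to fire, all within two weeks. Thy1 transgene patterns depend heavily on integration site and are generally stable in adults, so I think that is unlikely. Comparing Venus with NF200, CGRP and IB4 in L4 ganglia at the end would document it cheaply.

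I also wonder whether the light could warm a heat-sensitive paw. Each pulse delivers only 6 mJ, spread by scattering, with ten seconds to cool. Unless the beam is very tightly focused, I would roughly expect warming of a degree or less, far short of a noxious stimulus even after injury. Seeing the flash would not explain the result either, because it is equally visible when the opposite paw is tested.

I would therefore conclude that, after nerve injury, activating the labeled myelinated mechanoreceptors, predominantly Aβ fibers, is sufficient to evoke withdrawal that the same stimulus rarely evokes normally. That is good evidence for Aβ-driven, allodynia-like hypersensitivity, most plausibly because the dorsal horn now passes touch input into nocifensive circuits, although increased afferent excitability could contribute. It would not show that Aβ input is necessary for hypersensitivity to natural touch, and establishing that the sensation is unpleasant would take an aversion assay.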